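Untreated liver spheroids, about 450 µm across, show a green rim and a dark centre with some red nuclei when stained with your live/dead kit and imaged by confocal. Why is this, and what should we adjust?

The dark centre is most likely a staining and imaging limit. Outer cells trap calcein AM before it gets far, and confocal signal fades after roughly 50 to 100 µm in dense liver spheroids. There may also be real core death, since 450 µm is large enough for hypoxia, but darkness with a few red nuclei doesn't establish that.

For a quick check, halve a few spheroids, stain them and image just beneath the cut face. A green centre points to an artefact, while densely packed red nuclei indicate death. Also stain an intact spheroid killed with 70% ethanol. If its centre stays dark, your method cannot see the core.

To improve staining, try about 2 µM calcein AM and 4 µM ethidium homodimer in serum-free medium for 60 to 90 minutes with gentle rocking. Image through coverslip-bottomed wells, increase laser power with depth, and quantify only a consistent outer zone. Avoid fixing or clearing afterwards, because calcein is poorly retained.

If the core is dead, seed fewer cells to reach 200 to 300 µm, typically 1,000 to 1,500 primary hepatocytes, or assay proliferating lines earlier. Shallower medium also improves oxygen supply. If you need the current size, use a lytic ATP assay designed for 3D cultures, with H&E on central sections to assess the core.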